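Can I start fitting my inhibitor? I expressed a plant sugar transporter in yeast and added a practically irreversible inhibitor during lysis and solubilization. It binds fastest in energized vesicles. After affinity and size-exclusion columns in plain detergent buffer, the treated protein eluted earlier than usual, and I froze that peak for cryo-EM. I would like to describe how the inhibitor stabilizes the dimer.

You could be reporting an empty transporter attached to a yeast complex. Tight binding in energized vesicles does not guarantee occupancy after purification, and earlier elution proves neither binding nor dimerization.

Dose the purified protein, which may bind without a gradient. Start with 100 µM inhibitor, in molar excess, for two hours on ice. Identify the peak's contents by mass spectrometry against the yeast proteome. Results vary between labs, so check by freezing grids with and without this dose, and fit inhibitor only where density supports it.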